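Was the molecule you identified there before you set to work? A chemist may heat a compound with thiolate simply to strip the methyl groups from two sulfurs on linked rings. The treatment can also expel one sulfur and close a new ring, giving a product whose NMR spectrum passes for the intended one.

A crystallographer may put a pure quinoline N-oxide into a protein crystal, yet its oxygen can move from nitrogen to carbon, probably under the X-rays used to see it. In both cases, a step trusted with one task leaves behind a close relative of the expected molecule.

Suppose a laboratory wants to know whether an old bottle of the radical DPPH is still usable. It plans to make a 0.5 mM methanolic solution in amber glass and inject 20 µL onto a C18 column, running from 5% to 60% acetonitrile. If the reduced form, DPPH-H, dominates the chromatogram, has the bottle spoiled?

Here too, a reactive compound must survive a procedure before being counted, and whatever the procedure makes will be counted with it. The gradient corresponds to the hot flask or the beam, and DPPH-H to the unexpected relative. The radical will read low and its reduced form high, so a sound bottle could be thrown away.

Although the chemistry differs from those examples, the effect is established: water-rich reversed-phase gradients consume DPPH and can erase its peak even at 1 mM. Before judging the bottle, inject fresh DPPH alone at 0.5 to 3 mM under the same gradient. Plot the radical's area at 517 nm divided by that of DPPH-H at 330 nm, and find where this ratio levels off without detector saturation. That may be near 2 mM, depending on the system. Compare old and fresh material above that point, starting at 2.5 mM.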